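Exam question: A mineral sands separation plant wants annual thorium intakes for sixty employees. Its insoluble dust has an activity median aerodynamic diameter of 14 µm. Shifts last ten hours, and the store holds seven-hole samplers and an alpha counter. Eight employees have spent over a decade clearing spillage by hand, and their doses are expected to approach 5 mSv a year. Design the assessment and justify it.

Model answer: The equipment measures what lands on a filter, whereas the quantity wanted is what enters a person. Where one is converted into the other through assumed factors, errors multiply unnoticed, because the calculation contains nothing that could contradict them.

At 14 µm these samplers can read twofold low or worse. A light-work breathing rate would lower the cleaners' estimates further, and a group mean would hide the highest individual. Dust controls might then be wrongly judged adequate. Such errors probably help explain why bioassay in this industry can indicate three to four times the air-based intake, although nobody knows whether correcting them closes the gap.

The design should therefore combine air sampling for all sixty with an independent bioassay check on the eight. Choose a sampler validated at 14 µm, correct for alpha self-absorption, and use 1.7 m³/h for heavy work. Take arithmetic group means, reviewing any group whose geometric standard deviation reaches 2.5.

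For the eight, confirm that excretion should be detectable above that of unexposed controls, then measure several 24-hour urines by ICP-MS. Convert net excretion to intake with ICRP Type S models, and add lung counting where feasible. If results persistently disagree with air estimates for the same period, investigate and reassess that individual's intake.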